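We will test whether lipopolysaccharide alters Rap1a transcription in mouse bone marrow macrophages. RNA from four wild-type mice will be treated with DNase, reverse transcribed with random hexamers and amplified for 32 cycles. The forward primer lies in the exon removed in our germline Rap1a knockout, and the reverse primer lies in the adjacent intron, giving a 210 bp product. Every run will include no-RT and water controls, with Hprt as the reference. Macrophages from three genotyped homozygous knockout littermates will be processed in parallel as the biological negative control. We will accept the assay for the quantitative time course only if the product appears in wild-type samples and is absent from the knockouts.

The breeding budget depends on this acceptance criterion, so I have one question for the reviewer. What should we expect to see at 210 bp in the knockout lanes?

The forward primer's binding site is deleted in the knockout, and that largely decides the matter. A knockout allele can still be transcribed, and an assay for unspliced RNA could detect that transcript if both primers lay in retained sequence. Here, even if the promoter remains active and the intronic site survives, the reverse primer has no partner with which to amplify the 210 bp product. The same holds for any knockout genomic DNA that escapes the DNase.

Residual intact alleles would be a concern with a conditional deletion, where some macrophages can escape recombination. These animals are genotyped germline homozygotes, so no such population is expected.

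Related sequences are also an unlikely source. Rap1b could resemble Rap1a closely enough to bind an exonic primer, but it is very unlikely to supply a matching intronic site at the same spacing. A processed pseudogene would lack the intron altogether. Carryover of earlier PCR product could put a band in any lane, and the water and no-RT controls are there to reveal it.

The other half of the criterion is reasonable too. Unspliced RNA is much scarcer than mature message, so the wild-type band may be modest at 32 cycles, but random hexamers are the right choice for copying it. Genomic DNA would give an identical product in wild-type samples, which the DNase treatment and no-RT controls already address. Hprt amplification will show that an empty knockout lane contained usable cDNA.

I expect no band at 210 bp in any of the three knockouts, and I am highly confident of that. The knockout is a valid negative control for this primer pair, and the acceptance criterion is sound. The work should go ahead as written.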